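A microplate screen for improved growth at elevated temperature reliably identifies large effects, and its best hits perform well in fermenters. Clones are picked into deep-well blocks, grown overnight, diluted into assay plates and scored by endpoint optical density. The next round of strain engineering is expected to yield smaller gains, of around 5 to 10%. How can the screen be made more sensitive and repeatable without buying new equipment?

My first change would be to replace the single endpoint with replicated growth rates, compared with the parent on the same plate. A 5 to 10% gain is easily hidden by differences in inoculum and well temperature, and disappears once cultures saturate.

Start by running whole plates of the parent on three days. Edge patterns indicate temperature or evaporation, random scatter suggests pipetting or inoculum, and shifts between days call for better normalisation.

- Even out the precultures. Add a second, timed passage and start assays at a common OD600 of about 0.05. Mix well and transfer at least 10 µL.
- Control heat and evaporation. Prewarm the medium, fill perimeter wells with water, seal consistently and avoid stacking plates. Near the growth limit, half a degree can outweigh your effect.
- Choose the temperature deliberately. Try one that cuts the parent's growth rate by 30 to 50%, since harsher conditions tend to become erratic.
- Read every 10 to 15 minutes if the reader heats and shakes, and fit the log of blanked OD within its linear range. Otherwise, take a starting reading and a few more before saturation, resuspending each time and minimising cooling.
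- Use three or four independent precultures per clone, randomised across plates, with six to eight parent wells scattered over each.
- If precultures are grown cooler, check whether you are scoring too early. In yeast, a benefit may stay hidden for a day or two, possibly because cells still use enzymes and lipids made before the shift. Passage the parent and a few modest hits at the assay temperature for about a week, resetting to OD600 0.1 daily, and compare 24-hour densities once they stabilise. If gaps widen consistently across replicates, add that many hot passages to the screen. Skip this if only the first hot batch matters in your process.

With a coefficient of variation of 5%, four replicates give a standard error of 2.5%. That will shortlist 10% gains, but 5% gains need more. Take the top 10 to 20% forward and retest with 12 to 16 replicates over several days, including a known modest improver if you have one.

If noise remains too high, compete finalists against a neutrally marked parent for 20 to 30 generations and count by plating, since small advantages compound. Check the first few winners in fermenters, as small gains may transfer less reliably than large ones.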